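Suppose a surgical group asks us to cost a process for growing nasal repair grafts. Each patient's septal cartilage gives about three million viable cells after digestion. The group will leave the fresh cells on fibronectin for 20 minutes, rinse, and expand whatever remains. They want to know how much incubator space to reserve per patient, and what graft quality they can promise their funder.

Reserve space for about half the cells, because the articular figure of 10% would leave you fivefold short. Multiply input by 0.55, allow up to 0.70, and divide by seeding density. At 5,000 cells/cm², that means 330–420 cm², plus controls.

Don't promise better grafts. Once cultured, attached, unattached and unsorted cells share standard stem cell markers and grow similarly, and attached cells have shown no matrix advantage over unsorted ones. Collagen expression and the unattached cells' multipotency remain disputed. Laboratories' results are mixed, so budget to check yield and compare all three populations.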